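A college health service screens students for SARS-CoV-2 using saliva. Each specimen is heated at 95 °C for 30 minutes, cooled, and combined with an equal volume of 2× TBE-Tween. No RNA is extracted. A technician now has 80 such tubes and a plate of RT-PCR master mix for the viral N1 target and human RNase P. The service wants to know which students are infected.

Stand the tubes upright for at least five minutes, then transfer only the upper liquid. Mixing just before pipetting seems more representative, but it can raise Ct values and cause false negatives, probably by carrying inhibitory particles into the reaction. Even settled specimens sometimes lose viral signal while RNase P amplifies normally, so follow up suspicious negatives with RNA extraction or a swab. Results differ between laboratories. Check the benefit by spiking individual negative salivas with inactivated virus and comparing detection after mixing and after settling.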